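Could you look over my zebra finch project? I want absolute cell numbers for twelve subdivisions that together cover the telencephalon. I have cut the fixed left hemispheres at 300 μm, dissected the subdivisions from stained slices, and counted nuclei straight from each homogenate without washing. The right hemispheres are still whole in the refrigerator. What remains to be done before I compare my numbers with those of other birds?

Count the right sides first. Even unwashed, apparently complete sets of fragments can yield about 25-30% too few nuclei in mouse cortex, and similar losses would distort your species comparison.

Homogenize each right telencephalon unsectioned, using the same anatomical limits. Divide its count by that bird's left-side sum, and scale all twelve subdivisions by the result before averaging. Check that birds give similar factors. This presumes equal hemispheres and proportional loss throughout.

The provisional 1.4 used without controls belongs to finely dissected, 200 μm mouse cortical sections, so your tissue and thickness require fresh calibration.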